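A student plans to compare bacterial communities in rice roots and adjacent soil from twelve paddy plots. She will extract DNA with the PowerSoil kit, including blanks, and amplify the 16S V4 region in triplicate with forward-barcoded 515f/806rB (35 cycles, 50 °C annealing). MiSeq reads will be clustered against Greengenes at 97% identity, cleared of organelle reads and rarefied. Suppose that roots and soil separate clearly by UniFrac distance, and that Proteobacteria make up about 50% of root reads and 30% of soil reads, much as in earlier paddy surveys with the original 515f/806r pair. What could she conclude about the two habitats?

The main difference between roots and the soils for which this workflow was designed is plant DNA. These primers amplify plastid and mitochondrial sequences, which can take a large share of root reads. She removes them before rarefying, however, so the cost is mainly depth. It would change the answer only if very few bacterial reads remained, and heavily colonised paddy roots should supply enough. Her blanks cover the associated contamination risk at 35 cycles.

The modified primers could also shift the profile. But the extra degeneracy in 806rB chiefly improves recovery of SAR11, which is unlikely to be important here, and moving the barcode should have little effect. To create a 20-point difference, a bias would have to more than double the ratio of Proteobacteria to other bacteria in roots relative to soil. That is implausible with the same primers used for both, particularly given the agreement with earlier surveys.

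She can conclude that rice roots and adjacent soil hold distinct bacterial communities, with Proteobacteria relatively enriched in roots, consistent with selection by root exudates and oxygen release. The broad comparison with earlier paddy work is reasonable too. The percentages describe shares of reads, so they do not establish greater absolute numbers, and “root-associated” is the right description unless she removes surface bacteria before extraction.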